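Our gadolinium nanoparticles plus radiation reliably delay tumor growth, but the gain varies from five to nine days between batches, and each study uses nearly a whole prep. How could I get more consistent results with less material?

I'd pool several preps into one qualified lot and run every study from single-use aliquots. First, though, check whether the batches really differ, because five versus nine days can be ordinary variation between mouse studies. If the confidence intervals overlap broadly or the radiation-only arms wander similarly, tighten the model first.

Before pooling, compare size, Gd content by ICP, filterable Gd and relaxivity, and leave out any outliers. Wash to a fixed filtrate endpoint and dose by particle-bound Gd. If your particles are near the renal filtration threshold, roughly 6 to 8 nm, washing may shift size enough to slow clearance without showing on DLS. In that case, size by Taylor dispersion and run a fresh blood and tumor time course on the pooled lot. Confirm that one aliquot survives freezing or lyophilization before committing the rest.

Randomize at a narrow tumor size, around 80 to 120 cubic millimeters, and fix the injection-to-irradiation interval at a time when tumor content remains high but blood and neighboring tissue levels have fallen, to spare healthy tissue. A T1 map just before irradiation helps separate variable delivery from variable response.

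The biggest material saving is intratumoral injection, often needing a tenth of the intravenous dose or less. Start with a small pilot, giving about 20 microliters slowly across two sites. This suits questions about radiosensitization itself. If systemic delivery is part of your claim, stay intravenous, test half the dose, and use low dead-space syringes. Once particles alone have proved inactive, drop that arm from routine repeats.

If pooling isn't feasible, screen batches with a clonogenic assay and split them evenly within each study, so that batch and study effects can be separated.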